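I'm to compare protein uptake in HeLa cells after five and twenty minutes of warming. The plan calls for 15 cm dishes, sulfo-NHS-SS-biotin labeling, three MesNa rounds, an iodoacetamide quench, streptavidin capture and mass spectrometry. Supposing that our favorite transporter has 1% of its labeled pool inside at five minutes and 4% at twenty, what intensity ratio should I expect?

At both times I need to erase nearly everything to see the little that's left. Whatever escapes erasure puts a floor under both measurements, and a shared floor pulls their ratio toward one.

My floor would be transporter still on the surface with its biotin uncleaved. With 2% surviving, I'd recover roughly 3% and 6% of the starting label. A fourfold rise would look twofold, and I might invent an early burst of uptake to explain it. With 0.1% surviving, I'd get close to fourfold.

Labs disagree across about that range for HeLa, so I can't predict the ratio until I've checked our cells. I'll measure label in never-warmed, stripped cells and at both uptake times, against an unstripped total.

If the floor is appreciable, I'll cover the remaining surface biotin after the quench, giving intact cells 25–50 µg/mL free streptavidin for half an hour on ice and verifying that the internal signal holds up. Five washes before lysis should keep the excess off my internalized proteins. A never-warmed dish will get identical handling, and I'll subtract its area from each peptide before dividing.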